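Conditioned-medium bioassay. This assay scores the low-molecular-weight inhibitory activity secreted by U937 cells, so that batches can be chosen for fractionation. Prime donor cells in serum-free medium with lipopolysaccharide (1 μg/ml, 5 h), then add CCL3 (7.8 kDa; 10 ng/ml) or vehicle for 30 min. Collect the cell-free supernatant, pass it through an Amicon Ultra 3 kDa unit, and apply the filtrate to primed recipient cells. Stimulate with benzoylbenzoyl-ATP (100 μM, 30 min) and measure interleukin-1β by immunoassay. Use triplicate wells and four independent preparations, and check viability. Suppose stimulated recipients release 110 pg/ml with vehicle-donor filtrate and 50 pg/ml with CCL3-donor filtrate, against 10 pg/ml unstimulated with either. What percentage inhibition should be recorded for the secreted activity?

Let's start with what the stimulus actually adds. We subtract the 10 pg/ml background from both arms, leaving 100 pg/ml with vehicle-donor filtrate and 40 pg/ml with CCL3-donor filtrate. Before we credit that drop to something secreted, we should ask what else reaches the recipients.

The obvious candidate is CCL3 itself, since a membrane cutoff isn't a sharp boundary and the chemokine could inhibit the recipients directly. But at 7.8 kDa it is a folded protein about 2.6 times the nominal cutoff, so we expect most of it to be retained, and adsorption to plastic and membrane will lower it further. If roughly a few percent passes, the recipients see a few tenths of a nanogram per millilitre, or some tens of picomolar. Chemokine receptors generally respond over roughly the high picomolar to nanomolar range, and our entire starting dose is only about 1.3 nM. To explain the result, that small remnant would have to suppress more than half the response. That is unlikely with an intact unit. Filtering cell-free medium containing CCL3 and testing it on recipients would confirm the point.

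We might also wonder about residual lipopolysaccharide, spent-medium metabolites or glycerol from the membrane. Both filtrates come from equally primed donors and pass through the same kind of unit, so these are shared and would not create the difference. Matching unstimulated values and the viability check also give us a guard against simple toxicity.

So we calculate 100 × (1 − 40/100) and record 60% inhibition of agonist-induced interleukin-1β release, relative to vehicle-donor filtrate. We can reasonably use that as the score for CCL3-induced low-molecular-weight activity when choosing batches for fractionation.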